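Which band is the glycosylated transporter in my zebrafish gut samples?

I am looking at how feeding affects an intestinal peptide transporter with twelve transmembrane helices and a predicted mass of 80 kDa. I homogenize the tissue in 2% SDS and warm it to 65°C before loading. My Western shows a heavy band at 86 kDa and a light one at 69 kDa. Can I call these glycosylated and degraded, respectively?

Best answer: Not yet. Multipass proteins bind SDS unusually, so your glycosylated monomer could be the 69 kDa band. SDS extraction with heat, even 65°C, can drive most of it into a sharp aggregate running only about a quarter higher.

Extract gut membranes overnight at 4°C in buffered saline with 1% dodecyl maltoside and protease inhibitors. Spin, then leave the supernatant in reducing SDS sample buffer overnight at room temperature. Run it unheated beside your usual preparation. If 86 fades while 69 strengthens, suspect aggregation. If it persists unchanged, it may be a real modified form.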